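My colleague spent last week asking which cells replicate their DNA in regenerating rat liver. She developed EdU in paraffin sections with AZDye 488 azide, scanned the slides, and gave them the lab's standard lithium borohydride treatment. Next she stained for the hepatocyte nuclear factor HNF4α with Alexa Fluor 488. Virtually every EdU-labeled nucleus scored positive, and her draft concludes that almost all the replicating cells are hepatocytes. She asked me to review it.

Restain HNF4α in far red on an adjacent section, keeping green for EdU alone. Borohydride bleaches Alexa Fluor 488 on antibodies, but clicked AZDye 488 can remain bright after repeated treatments, so any labeled nucleus could have passed as a hepatocyte. Her present percentage is uninterpretable. If HNF4α must be green, she should image it on a fresh section, bleach, verify that it has disappeared, and click afterward, which still works. This persistence is known only qualitatively from mouse paraffin tissue, so she should also scan a clicked, bleached rat slide before restaining.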